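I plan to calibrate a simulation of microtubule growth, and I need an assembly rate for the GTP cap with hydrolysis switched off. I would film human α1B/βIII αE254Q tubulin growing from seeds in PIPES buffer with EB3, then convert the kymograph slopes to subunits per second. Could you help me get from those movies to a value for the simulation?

A rate taken straight from those movies would be about 50% too high. Although αE254Q is the most conservative way to block hydrolysis, it outgrows wild type, nucleates nearly three times as fast and curves more with EB3. Blending it with the slower αE254N essentially restores all three properties. Film 2 µM αE254Q plus 8 µM αE254N with 1 mM GTP. This gives mostly 13 protofilaments, so each micrometre holds roughly 1,600 dimers. Multiply the blend's plus-end speed in micrometres per second by 1,600, and enter that as your net addition rate at 10 µM tubulin.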